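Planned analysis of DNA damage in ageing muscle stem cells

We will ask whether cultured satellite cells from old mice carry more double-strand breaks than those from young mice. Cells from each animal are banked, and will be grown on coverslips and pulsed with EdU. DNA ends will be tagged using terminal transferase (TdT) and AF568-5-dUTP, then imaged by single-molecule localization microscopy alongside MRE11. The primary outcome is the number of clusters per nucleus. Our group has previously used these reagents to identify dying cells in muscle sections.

The priority is to get dye onto as many ends as possible. A dying nucleus has enough ends to look bright after an hour with excess natural dNTPs, but here each unlabelled break lowers the outcome. TdT probably incorporates the bulky nucleotide much more slowly than natural ones, leaving some tails wholly dark. We will therefore use excess dye and an overnight reaction.

**Labelling.** Cells will be pre-extracted, fixed and washed. Each coverslip will receive about 100 µL of TdT buffer containing 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme, for 12 hours at 37 °C in a dark, thoroughly humidified chamber. Three PBS washes and a 30-minute block will precede the EdU click reaction and antibody staining.

**Calibration.** These settings have only qualitative support from one laboratory. It is unsettled whether 10 µM should apply to each dNTP or their sum, and whether omitting them helps. We will vary dNTP concentration and duration on identically damaged cells, then fix conditions where background-subtracted counts level off and no-TdT controls remain low. Brightness will be a secondary concern.

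**Specificity.** Other free 3′ ends can be labelled, and replication sites give signal even without treatment. We will require that neocarzinostatin, at 200 ng/mL for one hour, increases overlap with MRE11, while hydroxyurea, at 1 mM for four hours, does not. To allow for crowding, one channel's clusters will be randomly repositioned within each nucleus 20 times. Observed overlaps will be divided by the mean randomized number, so that 1 indicates chance, and these ratios will be compared with those of untreated cells.

**Comparison.** Both age groups will be stained together. We will subtract no-TdT background, analyse EdU-positive and EdU-negative nuclei separately, and treat the mouse as the replicate. Results will be reported as detected clusters, because the fraction of all breaks captured is unknown.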